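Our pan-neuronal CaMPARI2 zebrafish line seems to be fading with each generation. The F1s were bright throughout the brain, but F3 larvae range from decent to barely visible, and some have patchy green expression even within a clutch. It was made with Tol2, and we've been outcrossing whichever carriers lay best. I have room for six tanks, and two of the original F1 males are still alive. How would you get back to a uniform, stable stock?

Go back to the two F1 males and rebuild from a single good insertion. Tol2 often inserts several copies, so your bright F1s probably carried multiple insertions that have since segregated. The patchiness suggests position effects or silencing too, especially if the line uses Gal4/UAS.

- Outcross each male to wild types now, and freeze sperm.
- Score about 100 larvae per clutch at 3 to 5 dpf with fixed settings. About 50% positive suggests one locus, while 75% or more suggests several.
- Raise only bright, uniform larvae. Use one tank for the males, two for their separate F2 families and three for the next generation.
- Outcross F2 adults individually, keeping families with about 50% carriers and even expression. Check photoconversion too, and confirm the pattern for another generation, since linked copies can pass as one.

Expect six to nine months. From then on, choose parents by their larvae rather than their laying, compare every generation with reference images, and freeze sperm from the winning line. A uniform but modest insertion may be bright enough when homozygous.

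If the males no longer breed, try IVF or apply the same selection to your best F3s. If every isolated insertion is dim or patchy, importing an established line will be quicker than reinjecting.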